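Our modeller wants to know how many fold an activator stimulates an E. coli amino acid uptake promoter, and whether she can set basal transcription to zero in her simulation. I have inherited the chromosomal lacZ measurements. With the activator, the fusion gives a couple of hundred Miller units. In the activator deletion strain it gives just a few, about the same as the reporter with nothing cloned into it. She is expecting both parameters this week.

I should withhold the fold change, and advise against zero basal transcription, until we have measured this fragment with its promoter knocked out. Both parameters hang on the low reading. Cloned DNA can pull background below the empty reporter's level, so subtracting that level could erase real basal activity and send the ratio toward infinity, however precise the assays are.

Assuming this is a sigma-70 promoter, I will replace the −7 thymine of its −10 element with adenine, leaving the activator site, fragment length and junctions alone. Any other promoter facing lacZ must be disabled in that construct too. I will assay intact, disabled and empty reporters side by side in both hosts.

Within each host, activity is the intact mean minus the disabled mean. Fold activation is that difference with the activator divided by that difference without it. The numerator will barely notice the new baseline, but the denominator could change entirely. If it still cannot be distinguished from zero, I cannot give a finite estimate.

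Meanwhile, she can use the activated level and treat basal activity as undetermined.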